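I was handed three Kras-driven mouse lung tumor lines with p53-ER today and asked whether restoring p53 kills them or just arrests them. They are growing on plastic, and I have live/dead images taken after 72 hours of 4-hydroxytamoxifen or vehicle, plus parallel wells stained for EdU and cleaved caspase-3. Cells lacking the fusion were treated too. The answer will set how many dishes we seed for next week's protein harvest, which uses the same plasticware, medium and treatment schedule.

What does my answer have to describe? If it were the tumor, I would worry, because lines like these can simply arrest on plastic yet also undergo apoptosis in Matrigel and in mice. I would then measure death in 3D with monolayers beside it. That effect is supported by one model system, and other labs have mixed results, so anyone making a tumor claim should check both formats in their own lines.

But I am predicting next week's dishes, and those match the ones I have measured. There is no change of setting to mislead me. Any cell spared by growing on plastic will be there for the harvest, so the ordinary monolayer analysis is right.

I will calculate dead / (live + dead) per well and compare treatment with vehicle for each line. If that and cleaved caspase-3 both rise, I will record apoptosis. Reduced EdU incorporation will indicate arrest, and the fusion-free cells will reveal any drug toxicity. Then I will scale the seeding from the live counts and label the result as applying to monolayers.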